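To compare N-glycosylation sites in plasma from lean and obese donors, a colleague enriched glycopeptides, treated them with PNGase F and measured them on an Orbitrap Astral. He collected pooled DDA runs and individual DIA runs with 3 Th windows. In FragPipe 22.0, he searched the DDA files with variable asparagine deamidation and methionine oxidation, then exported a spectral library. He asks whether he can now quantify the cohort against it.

The usual route is to quantify against a DDA library, and its weakness appears with intact glycopeptides. FragPipe 22.0's default glyco-N-DIA export omits glycans that have no UniMod identifier, however many runs are supplied. In that setting, searching narrow-window DIA directly in Byonic can give much deeper coverage.

Here, however, PNGase F removed the glycans before measurement. It converts each formerly occupied asparagine to aspartate, a gain of 0.984 Da that is searched as deamidation. Both deamidation and oxidation have UniMod identifiers, so the export restriction has nothing to remove. He has no reason to change engines or edit the modification table.

He should go ahead with the library, filter at a 1% false discovery rate, normalize the intensities and compare the donor groups with correction for multiple testing. As in any such experiment, he should require the modified asparagine to lie in an N-glycosylation sequon and remember that deamidation also occurs spontaneously. His results will describe the abundance of formerly glycosylated peptides, which reflects both protein level and site occupancy.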